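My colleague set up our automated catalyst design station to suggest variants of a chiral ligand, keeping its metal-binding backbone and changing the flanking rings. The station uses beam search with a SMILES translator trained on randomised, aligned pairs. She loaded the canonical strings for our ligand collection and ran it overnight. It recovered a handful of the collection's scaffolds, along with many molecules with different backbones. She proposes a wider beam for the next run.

Before widening the beam, write the backbone first. Beam search also proceeds left to right, and aligned training appears to favour copying early atoms while changing later ones. Canonical strings may be sheltering the flanking rings. Shuffle the atom numbering, write non-canonical SMILES, and keep one per ligand whose recorded atom order begins with the backbone and completes it soonest. Expect a smaller gain than sampling would offer. Evidence is sparse, so confirm at the same beam width that backbone retention and recovery of other known scaffolds both improve.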